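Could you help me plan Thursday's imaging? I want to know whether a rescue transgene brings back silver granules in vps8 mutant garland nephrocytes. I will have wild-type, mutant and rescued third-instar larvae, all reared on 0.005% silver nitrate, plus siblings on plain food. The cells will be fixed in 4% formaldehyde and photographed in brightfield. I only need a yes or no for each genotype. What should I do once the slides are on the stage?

Give every sample, plain-food controls included, 10 seconds of 100 W mercury-lamp light through the DAPI filter before you photograph it. Left as they are, inclusions in these fixed cells can look just faintly yellow, and the UV appears to brown them permanently. After exposure, normal cells carry clear brown granules and vps8 cells have next to none. Find your cells in brightfield first, and hold the optics and camera settings constant. Provided the plain-food cells stay free of brown granules, answer yes if the rescued cells clearly have them.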